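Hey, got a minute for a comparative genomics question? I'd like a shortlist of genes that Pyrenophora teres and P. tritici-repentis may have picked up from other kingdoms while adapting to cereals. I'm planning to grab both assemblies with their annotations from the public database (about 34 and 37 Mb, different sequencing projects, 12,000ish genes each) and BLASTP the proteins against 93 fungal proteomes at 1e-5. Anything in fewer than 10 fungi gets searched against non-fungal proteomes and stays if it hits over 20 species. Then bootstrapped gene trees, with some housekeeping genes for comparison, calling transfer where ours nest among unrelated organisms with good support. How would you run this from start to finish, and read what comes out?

Let's start with how the DNA reached the database. Cultures can carry bacteria, plant-based media can contribute plant DNA, and extraction kits and shared sequencing runs can add stray reads. Any of these could give us a rare gene with a convincingly foreign tree. But contaminants usually assemble as separate contigs, and we have two different projects. To fake a shared transfer, both would need the same contaminant gene misjoined to matching fungal neighbours, which is very unlikely. That concern mainly touches candidates found in only one assembly.

Next, our rarity filter could admit an ancient gene lost from most fungi. That is plausible when the tree is vague or our sequences merely sit beside a foreign clade. Deep, supported nesting within one donor group is much harder to explain by loss, provided we have searched broadly for fungal relatives.

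So we can run this as planned. We download both assemblies and annotations, pair the orthologues and apply your BLASTP filters, counting species and requiring hits across most of the protein. We recheck survivors against all available fungi, using TBLASTN on close relatives to find unannotated copies, and note their scaffold neighbours. Then we align with MAFFT, trim, and build model-selected maximum likelihood trees with 1,000 bootstraps, checking that the housekeeping genes recover the expected relationships. I'd expect a short list, very roughly ten to a few dozen genes. Those shared by both species, flanked by fungal genes and nested in a donor group with about 80% support or better are good transfer candidates, while singletons on tiny contigs stay provisional. Presence in related genera would suggest an older acquisition, and secretion signals or cell-wall-degrading functions would tell us which to test first for a role on cereals.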